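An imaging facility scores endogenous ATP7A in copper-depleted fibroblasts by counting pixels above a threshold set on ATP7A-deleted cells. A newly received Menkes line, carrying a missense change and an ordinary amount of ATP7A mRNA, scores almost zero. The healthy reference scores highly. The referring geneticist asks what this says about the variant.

Each pixel contains background B plus antibody signal S, and it counts only when B + S exceeds the threshold. Endogenous ATP7A clears that bar mainly where the Golgi concentrates it. Share the same molecules among many more pixels and all may fail, giving zero with nothing degraded.

Since the mRNA is intact in amount, report suspected mislocalisation, pending a Western blot. Run equally loaded whole-cell extracts of the patient, reference and deleted cells. A band pools molecules from every compartment, so normal intensity establishes failed Golgi concentration, whereas a weak one shows real depletion.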